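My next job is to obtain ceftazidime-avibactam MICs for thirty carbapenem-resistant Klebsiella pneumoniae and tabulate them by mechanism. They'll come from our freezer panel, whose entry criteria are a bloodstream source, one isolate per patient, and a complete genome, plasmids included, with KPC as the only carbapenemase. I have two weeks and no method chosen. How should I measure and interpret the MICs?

I'll be setting growth results beside mechanisms, and a growth test can conceal an enzyme if the medium starves it of a cofactor. With this drug, some metallo-β-lactamase producers read susceptible, apparently because ordinary broth is short of zinc. Susceptibility alone therefore can't exclude them.

To mislead me, though, that needs an undetected metalloenzyme. Every isolate on this panel has a complete genome with KPC as its sole carbapenemase, and KPC is a serine enzyme with no use for zinc. The mechanism is already known directly.

I'll use standard microdilution in cation-adjusted Mueller-Hinton broth, with avibactam fixed at 4 mg/L and the usual controls, and record MICs of 8/4 mg/L or below as susceptible.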